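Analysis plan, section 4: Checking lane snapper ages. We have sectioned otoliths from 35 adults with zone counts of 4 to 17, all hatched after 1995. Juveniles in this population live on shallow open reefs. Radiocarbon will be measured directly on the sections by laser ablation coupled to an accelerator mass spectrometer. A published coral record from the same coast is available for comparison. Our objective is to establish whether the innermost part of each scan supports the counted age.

Surface-water Δ14C has fallen so slowly since about 1980 that a few per mil represent years, whichever instrument measures them. A tightly fitting coral series can lie above local fish, even near a river, and cores matching it would then be underaged. We will therefore measure its offset.

We will scan the outer edges of 25 to 30 archived adult otoliths with known capture dates, covering several regional sites and three decades. We will date each edge to its formation midpoint, regress Δ14C on date and calculate 95% prediction intervals. Over shared years, the age error from matching the coral is approximately −(coral Δ14C − edge Δ14C)/|slope|.

After confirming that known-age juveniles fall within our intervals, we will date cores as capture year − zone count + spawning time as a year fraction + half the period sampled. We will sum squared residuals from the otolith line with ages shifted by −3 to +3 years. A minimum at zero will support the counts, although near ties, especially with noisy scans, will leave small biases unresolved.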